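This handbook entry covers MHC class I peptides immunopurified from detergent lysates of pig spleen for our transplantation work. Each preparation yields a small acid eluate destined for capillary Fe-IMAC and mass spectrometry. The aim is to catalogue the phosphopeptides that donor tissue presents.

Clean these peptides on a hydrophilic interaction (HILIC) tip, since C18 can lose hydrophilic peptides and carry over signal-suppressing detergents and polymers.

1. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis, because DNA clogs capillaries.
2. Bind and wash on polyhydroxyethyl aspartamide in 90% acetonitrile/20 mM ammonium formate (pH 3) to shed contaminants. Release peptides with 50% acetonitrile/0.2% acetic acid.
3. Dry thoroughly and esterify twice in a hood with anhydrous 3 M methanolic HCl. Allow only 15 minutes each time, limiting side products.

Evidence is preliminary, so test spare material with both cleanups.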